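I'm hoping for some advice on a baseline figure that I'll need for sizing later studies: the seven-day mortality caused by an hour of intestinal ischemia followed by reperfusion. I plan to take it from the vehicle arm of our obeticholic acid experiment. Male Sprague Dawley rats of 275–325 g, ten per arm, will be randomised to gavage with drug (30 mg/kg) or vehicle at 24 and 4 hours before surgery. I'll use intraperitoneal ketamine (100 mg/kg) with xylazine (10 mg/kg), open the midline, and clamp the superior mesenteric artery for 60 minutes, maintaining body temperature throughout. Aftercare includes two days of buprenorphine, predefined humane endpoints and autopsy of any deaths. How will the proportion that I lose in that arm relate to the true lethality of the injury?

Let's split the deaths into those caused by the ischemic gut and those caused by getting the clamp on. Anaesthesia and laparotomy can kill rats, but to distort this figure materially they would need to take one or two of every ten. With standard ketamine and xylazine doses, healthy adults, maintained temperature and analgesia, we would expect a few percent at most. An hour of superior mesenteric occlusion commonly kills a substantial fraction. As a rough illustration, 2% procedural mortality turns a true 50% into 51%. Timing and autopsy should also help us distinguish an anaesthetic accident from bowel necrosis.

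Humane endpoints could add a rat that would have recovered, but criteria that identify moribund animals mostly bring inevitable deaths forward. We should count those animals as deaths and keep the same criteria later.

So the vehicle arm should give us a fair, essentially unbiased estimate of seven-day lethality under this protocol. Its real limitation is precision: five deaths in ten gives an exact 95% interval of about 19–81%. We can use the observed proportion as the baseline without a surgical correction, while sizing later studies across a plausible range that includes lower mortality.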